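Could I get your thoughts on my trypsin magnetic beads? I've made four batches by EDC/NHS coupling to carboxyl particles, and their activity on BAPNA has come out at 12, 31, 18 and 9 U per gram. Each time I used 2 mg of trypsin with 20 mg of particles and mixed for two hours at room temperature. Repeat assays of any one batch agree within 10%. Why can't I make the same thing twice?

The likeliest cause is inconsistent EDC/NHS activation, followed by trypsin digesting itself.

1. EDC spoils with moisture, and the activated ester hydrolyzes while you wash. Use a fresh bottle, warmed before opening, and dissolve it immediately before use. Activate for 15 minutes in 50 mM MES, pH 5.5 to 6, with about 5 mg/mL each of EDC and NHS. Wash twice in cold MES and add enzyme within five minutes.

2. Two hours at room temperature allows considerable autolysis. Prepare trypsin fresh in cold 1 mM HCl, then couple in HEPES, pH 7.5, with 10 mM calcium chloride and 5 mM benzamidine. Quench with Tris and wash out the inhibitor before assaying.

3. Particles clump or get lost during washing, which distorts U per gram. Bath sonicate before activation and measure the final solids by drying an aliquot.

To distinguish these, make three small batches side by side, measuring supernatant protein by Bradford and keeping a particle-free trypsin control. Variable binding suggests activation or clumping, a fading control indicates autolysis, and variable dry mass reveals losses. If all three agree, repeat on another day to confirm.

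Should the scatter persist, buy preactivated NHS magnetic beads, which eliminate the most temperamental step.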